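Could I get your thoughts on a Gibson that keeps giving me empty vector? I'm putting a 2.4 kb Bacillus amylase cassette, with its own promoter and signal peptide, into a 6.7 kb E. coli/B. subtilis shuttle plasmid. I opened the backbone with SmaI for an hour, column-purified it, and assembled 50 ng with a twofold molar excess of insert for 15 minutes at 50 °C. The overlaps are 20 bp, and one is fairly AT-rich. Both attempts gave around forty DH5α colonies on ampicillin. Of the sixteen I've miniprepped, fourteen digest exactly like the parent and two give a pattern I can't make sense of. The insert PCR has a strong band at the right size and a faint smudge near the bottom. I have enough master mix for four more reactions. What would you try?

Your empties are most likely uncut backbone, which column purification doesn't remove. I'd fix that before using more mix.

1. Redigest 1 µg for two to three hours at 25 °C, since SmaI is short-lived at 37 °C, and gel-purify the linear band. Alternatively, amplify the backbone from about 1 ng and treat with DpnI.
2. Transform equal amounts of old and new backbone without assembly, which costs no mix. Dozens of colonies from the old prep confirm carryover, and the new one should give almost none. Include a pUC19 control, aiming for around 10⁸ per µg.
3. Gel-purify the insert. The smudge is probably primer dimer, which carries your overlaps and can close the vector into something resembling the parent.
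4. Assemble 75 ng backbone with 80 ng insert, about 1:3, for 60 minutes. Screen by junction PCR, and send the two odd plasmids for whole-plasmid sequencing meanwhile.

If the background disappears but positives don't appear, extend the overlaps to 30 to 40 bp, especially the AT-rich one. Deleted or mutated inserts would suggest toxicity, as Bacillus promoters often work in E. coli and secreted amylase can stress it. In that case, grow at 30 °C and pick small colonies, or use a strain that lowers copy number.

Patching colonies onto 1% starch agar also helps: flood a duplicate plate with iodine and look for halos.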